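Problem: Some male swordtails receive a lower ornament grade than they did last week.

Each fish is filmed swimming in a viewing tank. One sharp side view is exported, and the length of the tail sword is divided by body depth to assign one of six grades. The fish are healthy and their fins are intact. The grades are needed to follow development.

Suspect the viewing angle. A sword swung 30 degrees out of the image plane looks about 13% shorter, while body depth barely changes. Such frames can still look side-on, so grades err low.

Compare many frames for every fish, including those whose pictures seem fine, and measure where the sword is most nearly perpendicular to the camera's line of sight. Compare old and new grades to learn how much this matters in your tank. If only stills survive, combine adjacent grades and report that sword development is probably underestimated.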